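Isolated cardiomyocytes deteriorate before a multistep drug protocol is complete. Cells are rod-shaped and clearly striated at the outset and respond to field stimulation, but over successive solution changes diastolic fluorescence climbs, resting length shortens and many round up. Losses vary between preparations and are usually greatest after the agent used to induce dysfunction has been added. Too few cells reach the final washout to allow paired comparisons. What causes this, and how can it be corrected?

The likeliest cause is cumulative calcium overload, driven by an inducing agent that is too strong or applied for too long. Rising diastolic fluorescence with shortening is characteristic, and preparations differ in their tolerance. Light exposure, heavy dye loading and marginal isolations add to the stress.

To separate these, run three coverslips for the full duration: vehicle with normal imaging, vehicle with minimal light, and inducer with minimal light. Losses only with inducer implicate the dose, while losses with normal imaging implicate phototoxicity. If all decline, suspect the isolation or perfusion, including drug carryover and temperature changes.

Titrate the inducer down threefold and tenfold, choosing the mildest exposure with a measurable effect. If it is veratridine in paced mouse myocytes, titrate from about 20 nM instead, since sodium builds with every beat and micromolar doses borrowed from voltage clamp can be a hundredfold too high. Use about 1 mM bath calcium, pace at 0.5 Hz, load 1 to 2 µM dye and illuminate for only 10 to 15 seconds per step (longer if counting extra transients). Recheck the dose after changing calcium or pacing. Reintroduce calcium gradually after isolation, and select cells without spontaneous waves using criteria fixed beforehand.

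If survival remains poor, drop the washout and pretreat separate coverslips with test drug or vehicle before one challenge. Each cell still provides its own baseline. Report losses by group and animal, because analyzing only survivors can hide both toxicity and protection.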